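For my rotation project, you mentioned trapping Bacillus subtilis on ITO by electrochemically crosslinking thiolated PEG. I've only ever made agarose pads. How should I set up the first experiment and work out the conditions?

Get a gel working without cells first, then add the Bacillus. Freshly dissolve 4-arm PEG-thiol at 50 mg/mL in PBS, pH 7.4, containing 5 mM ferrocenedimethanol. This mediator is oxidized at the ITO and links nearby thiols into disulfides.

Sonicate the ITO in detergent, water and isopropanol, and find the conductive side with a multimeter. Stick on a small silicone well and clip the working lead to dry ITO outside it. Add the mix, then dip in a platinum counter wire and an Ag/AgCl reference without touching the surface.

Hold +0.8 V for 30, 60 and 120 seconds in separate wells, including a control with no voltage, and rinse gently. Expect a clear film tens of microns thick, much harder to see than an agarose pad. Mixing in fluorescent beads lets you measure it by focusing through.

Repeat the series with washed, exponential-phase cells at a final OD600 near 1, and take the shortest time that survives rinsing. Work quickly, because B. subtilis can lyse when starved of oxygen, then add medium and watch for division.

Keep the mediator at 5 mM after adding cells. They probably compete with the thiols for its oxidized form, so using less and running longer can pass the same charge with little gel. The minimum for Bacillus is uncertain, so if charge builds while the film stays very thin, raise the mediator before adding time.

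If nothing gels even without cells, check for mediator peaks by cyclic voltammetry, then try 100 mg/mL PEG. If the film peels, treat the ITO with a mercaptosilane to anchor it. If cells don't grow, shorten the run or try +0.6 V.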